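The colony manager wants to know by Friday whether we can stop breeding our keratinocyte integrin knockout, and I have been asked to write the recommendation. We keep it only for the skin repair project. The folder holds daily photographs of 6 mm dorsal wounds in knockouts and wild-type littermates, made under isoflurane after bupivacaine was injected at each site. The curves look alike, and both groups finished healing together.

Retiring the line assumes this experiment could have revealed a defect, and the bupivacaine makes me doubt that. It can slow early closure for days after the numbness ends, without moving the final closure day. Treating everyone is no safeguard, because wild types may lose precisely the advantage I am looking for.

I need to randomise both genotypes concurrently to bupivacaine or saline, with alternative pain relief agreed with the vet for all four arms. I will divide each area by its day 0 value and sum the averages of consecutive days over days 0–5. With one score per mouse, I will estimate the knockout minus wild-type gap under saline, subtract the gap under drug, and attach a confidence interval. Slower wild types and a narrower gap under drug would indicate masking.

Findings differ between labs, so this repeat is also my check on whether it happens here. Friday's recommendation is to keep breeding. No difference was detected under bupivacaine, which may hide one, and the gene's role is unresolved.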